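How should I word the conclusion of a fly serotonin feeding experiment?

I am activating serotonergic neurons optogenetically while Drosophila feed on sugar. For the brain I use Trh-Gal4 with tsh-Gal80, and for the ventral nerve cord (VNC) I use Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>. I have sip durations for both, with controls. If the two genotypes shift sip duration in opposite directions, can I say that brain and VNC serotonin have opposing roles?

That comparison cannot establish it, because your two genotypes may share brain neurons. The flip-out removes most brain expression, but it can spare a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) cells. The SEL cells match known sugar-responsive neurons in position. A small brain subset can act oppositely to the whole population, so you could get a reversal without any VNC contribution.

Stain several flies of the behavioral genotype for the effector's tag and serotonin, and count labeled SEL and PLP cells. Treat them as present until you have shown otherwise. If they are labeled, write: "Activating Trh/tsh neurons, comprising VNC cells and a few SEL and PLP cells, changed sip duration," and give the direction and hunger state.

To localize the effect, activate SEL cells with a selective driver, or eliminate the remaining brain expression and repeat the assay. A VNC claim requires the effect to persist with brain expression demonstrably gone. A feeding role for these SEL cells is itself only a hypothesis, so don't credit them untested either.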